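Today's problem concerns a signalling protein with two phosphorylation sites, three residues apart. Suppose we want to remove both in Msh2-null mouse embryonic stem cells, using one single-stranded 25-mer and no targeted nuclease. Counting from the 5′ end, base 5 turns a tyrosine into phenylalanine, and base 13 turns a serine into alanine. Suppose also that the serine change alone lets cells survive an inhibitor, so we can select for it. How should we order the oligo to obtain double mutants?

You might expect both mutations to travel together. With a plain oligo, though, expect only about one survivor in ten to have both. The rest keep their tyrosine, because the oligo gets cut internally, on the 3′ side of base 5.

Now, you will want to protect the end. But terminal phosphorothioates do nothing for retention, and a terminal acridine or locked nucleic acid just gives you more colonies in nearly the same disappointing proportions.

Put three phosphorothioates at linkages 5–6, 6–7 and 7–8, and make base 13 a locked nucleic acid. That can bring the share to about nine in ten, although the number of double mutants need not rise. Be exact about placement. Slide the block to between bases 8 and 11 and you get only about half.

Will our gene behave so well? It may, so we check. We transfect with and without the three linkages, count survivors per cell plated, and sequence about twenty colonies from each. If protection clearly raises the share and supplies enough double mutants, that is the oligo we use.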